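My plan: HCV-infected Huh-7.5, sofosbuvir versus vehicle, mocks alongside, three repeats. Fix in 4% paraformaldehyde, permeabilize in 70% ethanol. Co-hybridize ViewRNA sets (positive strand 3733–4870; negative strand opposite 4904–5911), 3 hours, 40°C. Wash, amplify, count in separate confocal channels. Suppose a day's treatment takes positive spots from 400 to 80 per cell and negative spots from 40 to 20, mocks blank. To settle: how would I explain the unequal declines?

ViewRNA builds a bright spot only where pairs of probes bind side by side and support a branched DNA amplifier. Could the negative-strand probes be lighting up the tenfold more abundant positive strands? They carry positive-sense sequence, so they are not complementary to those strands, and chance binding of adjacent pairs is unlikely. The two sets also cover separate regions, so they cannot pair with each other. Even if some cross-detection occurred, it would make the negative count follow the positive count, narrowing the difference I see. It cannot explain the unequal declines.

Sofosbuvir's active triphosphate terminates RNA chains made by NS5B, blocking synthesis of both strands without destroying existing RNA. Each pool then shrinks according to how quickly it is lost. Many positive strands are being translated, exposed to cytoplasmic decay, or packaged and exported. Negative strands mostly remain in membrane-enclosed replication compartments, largely in double-stranded form, where they are better protected.

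Here, positive spots fall by 80% and negative spots by 50%, taking the ratio from 10:1 to 4:1. Assuming prompt inhibition, steady vehicle counts and exponential loss, the apparent half-lives are roughly 10 and 24 hours.

If the three repeats agree, I would explain this as faster turnover of positive strands once synthesis is blocked, with a smaller, longer-lived pool of negative strands persisting. It does not require the drug to inhibit synthesis of one strand preferentially.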